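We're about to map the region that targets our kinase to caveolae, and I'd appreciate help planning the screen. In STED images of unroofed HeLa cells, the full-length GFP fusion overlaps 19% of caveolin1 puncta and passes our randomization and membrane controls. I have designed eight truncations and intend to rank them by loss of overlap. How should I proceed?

Verify the destination first, or you might map a clathrin-binding region. Clathrin structures commonly flank caveolae, and their proteins can give your overlap while passing both controls.

Image full-length kinase, caveolin1, and clathrin together. Check every caveola for above-background kinase within about 75 nm of its center. Then consider those beyond 100–150 nm from any clathrin edge, varying this provisional limit. If their positive fraction exceeds chance and a parallel clathrin-associated control, dynamin2, rank your truncations by that fraction. If overlap occurs only beside clathrin, postpone the screen, because caveolar targeting remains unestablished.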